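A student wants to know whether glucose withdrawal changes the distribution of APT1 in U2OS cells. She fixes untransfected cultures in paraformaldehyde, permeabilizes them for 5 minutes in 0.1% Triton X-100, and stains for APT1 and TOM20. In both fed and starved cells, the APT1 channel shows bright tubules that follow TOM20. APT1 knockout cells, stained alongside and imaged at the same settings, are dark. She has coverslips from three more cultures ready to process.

Fixed cells can contain a protein whose epitope an antibody cannot reach.

**1. When does this matter for APT1?**

It matters when ordinary staining gives no signal that depends on endogenous APT1, even though blots detect the protein. Permeabilization is then replaced with 30 minutes in 5% SDS in Tris-EDTA at pH 9.0, followed by 5 minutes at 95°C, which can uncover a mainly mitochondrial signal. Laboratories have had mixed success with this retrieval, so check it against depleted cells whenever you use it.

**2. Does this student need it?**

She does not. Her signal is present in untransfected cells and absent from knockouts, so her antibody already reaches endogenous APT1. Hot SDS would needlessly risk detaching cells and extracting soluble protein.

**3. How should she proceed?**

She should process the remaining coverslips with Triton, keep her knockout controls, and compare overlap with TOM20 between fed and starved cultures. The lack of a Golgi or plasma membrane pattern is no concern, because that distribution seems to be caused by fluorescent protein tags.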